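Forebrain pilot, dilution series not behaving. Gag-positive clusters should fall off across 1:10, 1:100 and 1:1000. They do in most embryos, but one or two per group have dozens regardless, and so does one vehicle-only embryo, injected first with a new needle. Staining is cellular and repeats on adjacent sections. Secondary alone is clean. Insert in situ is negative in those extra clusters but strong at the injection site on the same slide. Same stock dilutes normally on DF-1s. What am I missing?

My best bet is that some of your eggs already make Gag. RCAS is derived from avian leukosis virus (ALV), so Gag antibodies also detect endogenous ALV expression and infections passed on by the hen. Endogenous Gag is common even in SPF eggs, varies between flockmates and can form patches just like clones. That would explain cellular, insert-negative staining that ignores dose and appears in a vehicle-only embryo. DF-1s lack the endogenous ev loci, so they would behave normally.

Insertless virus contaminating your vehicle or dye is a distant second. Deletion within your stock wouldn't explain the vehicle embryo.

1. Stain adjacent sections for your vector's envelope, usually subgroup A or B, since the endogenous loci are E. Use a subgroup-specific antiserum, validated on known infected and uninjected tissue, or a subgroup-specific gp85 in situ probe. Endogenous clusters should be negative and the injection site positive.
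2. Stain about 20 unopened, stage-matched embryos from the same supplier for Gag, since a handful could miss it. Any with similar clusters implicate the eggs. If all are clean, replace the vehicle and dye and clean the needle holder.
3. Check trunk tissue from the odd embryos, if you kept it. Gag far from the injection also favours the eggs, and PCR specific to the RCAS backbone can test for stray vector.
4. Repeat with SPF eggs, asking for gs antigen-negative, chf-negative stock.

From now on, score by envelope, insert in situ or a tag, because clean controls can't vouch for Gag in another embryo. You can probably rescue this pilot by recounting insert-positive clusters in every embryo. Flag those with background Gag, since resident virus of the same envelope subgroup can reduce RCAS infection.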